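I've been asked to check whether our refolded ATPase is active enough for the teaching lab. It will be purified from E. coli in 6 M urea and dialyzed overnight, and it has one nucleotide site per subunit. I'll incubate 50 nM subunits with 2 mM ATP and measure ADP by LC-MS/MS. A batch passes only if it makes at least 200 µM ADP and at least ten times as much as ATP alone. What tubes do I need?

Would I need to extract protein without ATP? That matters when small signals carry the conclusion, since refolded Synechocystis PspA can show ATP and ADP that nobody added. But my sites could hold only 50 nM, and the pass mark is four thousand times that. Neither bound nucleotide nor trace contamination could make a dead batch pass.

The ATP-only blank is enough. I'll incubate and quench it alongside the reactions, quantify ADP against standards, subtract the blank to get the amount made, and pass batches that meet both criteria.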